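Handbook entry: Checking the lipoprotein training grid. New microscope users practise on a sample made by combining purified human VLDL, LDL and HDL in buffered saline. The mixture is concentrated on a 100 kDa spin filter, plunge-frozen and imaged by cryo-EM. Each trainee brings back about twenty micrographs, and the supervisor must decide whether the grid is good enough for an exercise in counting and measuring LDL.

1. Apply the normal standard. LDL is obscured when whole plasma is filtered, because abundant soluble protein is retained. This mixture contains only purified lipoproteins, so that background is absent.
2. Require thin vitreous ice with distinct LDL at 18–25 nm beside the larger VLDL. Even HDL may be detectable.
3. If LDL is indistinct, check ice, focus and concentration, since plasma protein cannot be responsible.
4. Count and measure LDL directly on passing grids. Skip cleanup on a 35 nm size exclusion column, which would deplete it.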